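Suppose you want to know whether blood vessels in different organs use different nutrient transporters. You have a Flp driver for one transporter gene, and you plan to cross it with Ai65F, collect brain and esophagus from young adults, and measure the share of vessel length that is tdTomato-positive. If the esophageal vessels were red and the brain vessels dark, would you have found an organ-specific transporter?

You could get that very picture from a mouse with no driver. Ai65F alone labels many vessels in the esophagus, as it does in the stomach, colon, bladder and trachea, while essentially sparing the central nervous system. The pattern turns up dependably under the microscope, though its size has yet to be measured. Notice what follows: a clean brain cannot serve as the control for an esophagus.

Each organ needs its own comparison. Take littermates with the same number of reporter copies but no Flp, and image them under the same conditions. Add a wild type to see the autofluorescence. Your driver earns credit only for labeling that the reporter-only animals lack.

Now, what about those dark brain vessels? They need checking too, because a cross can succeed in one place and fail in another. Heterozygous TRPA1-FlpO marks nearly every agonist-responsive neuron in intact vagal ganglia but few in dorsal root ganglia. We can't yet say how general that is.

So probe for the transporter's RNA in vessels of both organs, whatever their color, and claim organ specificity only if the RNA differs.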